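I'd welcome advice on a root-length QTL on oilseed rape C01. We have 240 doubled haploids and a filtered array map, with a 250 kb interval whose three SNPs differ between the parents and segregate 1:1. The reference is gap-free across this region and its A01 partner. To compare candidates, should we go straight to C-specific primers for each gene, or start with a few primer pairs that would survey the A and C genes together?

Reference gaps can hamper primer design in rape, but you have none here. I would look instead at how you know that there are two alleles to compare. You have a few readings, kept because they succeeded, from targets that each have a near double. A double can keep a reading alive after its target has vanished, while the readings that correctly show nothing are thrown away.

If one parent has replaced this C01 stretch with A01 sequence, your C-specific panel would fail in that parent gene after gene. You might then shortlist only the genes that amplify, excluding the very ones that differ most.

Your three SNPs don't rule this out. Markers within a lost segment can still contrast and segregate 1:1, most likely because their probes read the homoeologue.

Take the second route, after revisiting the markers that the filter removed. In physical order, do they form a block that fails in one parent and the same half of the lines? If so, score it as present or absent and compare root lengths. Place your shared primers within any such block, flanking bases that distinguish the subgenomes, and Sanger sequence both parents. A-only peaks suggest loss of C, which long reads at about tenfold coverage should settle. Wherever both parents show double peaks, go on to C-specific primers.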